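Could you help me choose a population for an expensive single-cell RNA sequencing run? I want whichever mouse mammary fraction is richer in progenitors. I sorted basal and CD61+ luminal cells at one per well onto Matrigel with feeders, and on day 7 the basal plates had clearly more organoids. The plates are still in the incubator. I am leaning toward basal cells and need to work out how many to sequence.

Hold the order until you have replated. Luminal clones are often too small to see, so your count may miss about half of them and favor basal cells falsely.

Dissociate each well separately, including those that look empty, into a secondary colony assay. For each population, report the fraction of wells yielding colonies and, separately, the colony output per positive clone. Choose by that fraction, and divide your target progenitor number by it to estimate how many cells to capture. Because culture can activate latent potential, also assay freshly sorted cells before fixing the budget.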